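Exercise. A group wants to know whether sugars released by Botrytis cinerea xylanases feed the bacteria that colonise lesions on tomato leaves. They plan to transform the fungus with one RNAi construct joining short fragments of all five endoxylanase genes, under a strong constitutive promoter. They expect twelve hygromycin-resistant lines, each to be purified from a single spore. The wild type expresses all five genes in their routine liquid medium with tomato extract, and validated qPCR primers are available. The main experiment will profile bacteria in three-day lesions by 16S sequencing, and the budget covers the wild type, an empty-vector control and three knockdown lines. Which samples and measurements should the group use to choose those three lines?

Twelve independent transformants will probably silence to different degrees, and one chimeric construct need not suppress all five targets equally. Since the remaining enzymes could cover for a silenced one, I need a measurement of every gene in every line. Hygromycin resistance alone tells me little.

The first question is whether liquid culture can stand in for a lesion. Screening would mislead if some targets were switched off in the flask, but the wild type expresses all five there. Does expression in both places mean equal silencing in both, though? A constitutive promoter only helps to keep the silencing RNA supplied. What survives of each target also depends on how fast it is transcribed, and a living leaf may induce these genes quite differently from an extract. Related enzymes might also influence one another's expression through the sugars they release. A gene well suppressed in the flask could therefore escape in the lesion.

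I cannot work out which genes would do so, or by how much. That takes a measurement in leaves, and an unnoticed escape would make an unchanged bacterial community uninterpretable.

I would inoculate three plants each with the twelve lines, the wild type and the empty-vector control, and harvest lesions at three days. I would measure each of the five transcripts against fungal reference genes, express it relative to wild-type lesions, and choose the three lines whose least-silenced gene is lowest. My one precaution is to use amplicons outside the construct's fragments. If a gene escapes in every line, the conclusions must be limited to those actually silenced. I am confident that lesions are the right samples, but unsure that any line will silence all five there.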